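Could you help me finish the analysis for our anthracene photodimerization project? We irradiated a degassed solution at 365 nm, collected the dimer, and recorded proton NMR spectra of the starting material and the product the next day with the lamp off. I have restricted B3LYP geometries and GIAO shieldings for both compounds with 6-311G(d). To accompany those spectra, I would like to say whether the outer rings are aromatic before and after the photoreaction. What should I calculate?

Your present level of theory is suitable. I would be cautious if you were labeling anthracene's lowest triplet, where UB3LYP gives values that are too positive and can make a nonaromatic outer ring seem antiaromatic. That job needs full π-space CASSCF, or at least a comparison with UHF. Your spectra, however, come from stable compounds in the dark. Both are closed-shell ground states, so the ordinary procedure applies.

First, place a ghost atom 1 Å from the center of each outer ring, along its normal. The dimer is bent, so probe both faces.

Next, repeat the restricted B3LYP-GIAO jobs with those probes. Take the shielding component along each ring's own normal and reverse its sign to obtain NICS(1)zz. For the dimer, favor the outward face, since the facing ring also affects the inward probe.

Finally, run benzene with the same settings for scale, and call clearly negative rings aromatic. I expect the outer rings to qualify in both compounds. Report these as ground-state assignments alongside the spectra.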